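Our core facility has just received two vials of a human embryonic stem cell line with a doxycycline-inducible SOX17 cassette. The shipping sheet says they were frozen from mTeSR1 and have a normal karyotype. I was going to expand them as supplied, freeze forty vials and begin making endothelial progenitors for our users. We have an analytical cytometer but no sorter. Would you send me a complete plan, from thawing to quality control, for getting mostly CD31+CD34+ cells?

Adapt the line to albumin-free E8 before you freeze those forty vials. The medium used for expansion carries over into the outcome of SOX17/FGF2 programming. Cells from mTeSR1 may stall at half to two thirds double-positive, while E8-adapted cells can reach about nine tenths, and additional FGF2 does not make up the difference.

1. Recover one vial in mTeSR1, with Y-27632 for the first night.
2. Switch most of the culture to E8 and carry it through multiple passages. Plan on three, as the minimum is unknown. Maintain the remainder in mTeSR1 for comparison.
3. Begin day 0 by replacing the maintenance medium with Advanced DMEM/F12 supplemented with GlutaMAX, ascorbic acid and 500 ng/mL or more of doxycycline. Keep doxycycline present for at least four to five days, because weaker or shorter induction converts fewer cells.
4. Dissociate on day 2 and reseed at a lower density. Skipping this can sharply reduce conversion.
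5. Add FGF2 at 25–50 ng/mL from reseeding until collection. SOX17 produces little CD31 without it, and neither VEGF nor EGF replaces it.
6. Choose your collection day by measuring CD31/CD34 double staining and VE-cadherin across days 5–8. Run controls omitting doxycycline or FGF2, and never release a batch on CD34 or VE-cadherin alone, since both can appear without CD31.
7. For users who need longer culture, transfer the cells to EGM-2 with SB431542. They should retain CD31 and VE-cadherin while CD34 drops.
8. Verify acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α. These tests do not show that the cells can form perfusable vessels.

The E8 recommendation comes from one line in one laboratory, and its mechanism is unexplained. Take both of your cultures through the same induction and harvest days, and make the large bank in E8 once you have confirmed the benefit.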